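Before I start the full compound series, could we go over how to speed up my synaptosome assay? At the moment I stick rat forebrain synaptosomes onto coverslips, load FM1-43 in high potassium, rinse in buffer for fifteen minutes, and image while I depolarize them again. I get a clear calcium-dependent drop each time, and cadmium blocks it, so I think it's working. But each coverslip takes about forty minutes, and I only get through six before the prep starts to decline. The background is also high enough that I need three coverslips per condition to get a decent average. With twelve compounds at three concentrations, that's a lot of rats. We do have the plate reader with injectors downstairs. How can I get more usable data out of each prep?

Move the series to the plate reader and load the synaptosomes in bulk. Your calcium dependence and cadmium block suggest the assay is sound, and this removes the separate load and rinse for every sample.

Keep the stock on ice and load a fresh batch for each run. Warm it for ten minutes at 30 to 37 °C, at about 0.5 mg protein/ml, then load using your current dye and potassium conditions. Pellet briefly and wash twice in low-calcium buffer. Include 0.1 to 0.5 mM ADVASEP-7 in the first wash to strip surface dye, which is probably much of your background. Dispense about 20 to 50 µg per well into black, clear-bottomed, poly-D-lysine-coated plates and spin them down so injection doesn't dislodge them.

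Restore calcium and preincubate with compounds for ten minutes, staggering additions to match reading times. Read from below at about 480 nm excitation and 580 nm emission, take a baseline, inject KCl slowly to 30 to 40 mM, and follow for two to three minutes. Cycling through a column or two at a time should be fast enough. Released dye stays in the well but is much dimmer in water.

Spend one prep on a pilot, varying protein and comparing potassium, equimolar sodium, and potassium with cadmium or without calcium. The sodium wells reveal dilution and injection artefacts. Your 36 conditions in duplicate then fit on one plate with controls. Spread vehicle wells throughout to track decline, and repeat on three or four preps with the order shuffled, since the prep is your replicate. Check compounds with dye and no stimulation too, as fluorescent or lipophilic ones can fake an effect.

If the drop is too small, try FM2-10, which washes off more readily, or measure glutamate release with glutamate dehydrogenase and NADP, which needs no loading or washing. Keep the microscope for confirming hits, using ADVASEP-7 and washing the next coverslip while you image.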